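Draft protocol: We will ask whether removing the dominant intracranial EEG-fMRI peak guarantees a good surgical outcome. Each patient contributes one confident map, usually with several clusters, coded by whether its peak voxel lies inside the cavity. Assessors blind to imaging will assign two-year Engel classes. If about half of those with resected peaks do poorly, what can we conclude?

Comments: Knowledge of the maps could bias outcome ratings, but blinding covers that.

Binary coding merges distinguishable patients, which can flatten a real difference. Among spared peaks, removing no cluster suggests failure, whereas removing a weaker one can bring success and is best treated as indeterminate. That finding varies across laboratories, and anyone predicting from spared peaks should check it.

Such mixing may well occur here, but entirely outside the group that answers your question. However the spared cases are divided, the success rate among resected peaks keeps the same numerator and denominator.

1. Keep the inside-or-outside coding.
2. Calculate the proportion reaching Engel I–II among patients with resected peaks, with a 95% confidence interval.
3. If it is about half, conclude that removing the peak does not guarantee success.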